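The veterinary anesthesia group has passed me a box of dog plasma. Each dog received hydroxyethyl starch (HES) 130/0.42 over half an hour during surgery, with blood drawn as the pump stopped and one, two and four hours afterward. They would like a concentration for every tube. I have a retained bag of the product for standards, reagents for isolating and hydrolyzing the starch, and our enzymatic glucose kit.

Above all, I must measure total glucose in every hydrolysate with o-toluidine, against identically processed bag standards, and report those concentrations, first tube included. Our kit sees only unsubstituted glucose. Circulating HES becomes more substituted, mostly while the pump is still running, so even that first tube cannot be assumed to match the bag. I should expect o-toluidine to read roughly 15–30% above the kit from then through four hours. That range rests on limited pig evidence, so I will run both assays to see whether it holds in dogs.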